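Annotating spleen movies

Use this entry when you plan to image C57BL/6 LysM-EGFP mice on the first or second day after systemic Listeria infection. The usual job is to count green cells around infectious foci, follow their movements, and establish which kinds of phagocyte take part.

1. Enter EGFP-only objects as "myelomonocytic cells". Neutrophils are brighter than monocytes in resting spleen, but at this stage intensity cannot sort them.
2. Before using narrower names, stain about three matched infected spleens and three uninfected ones for viability, CD11b, Ly6C and Ly6G (1A8). These markers identify cells independently.
3. Gate without EGFP to avoid circular reasoning, then overlay green histograms at equal, unsaturated settings.
4. Adopt a cutoff only if both groups show separation and microscopy confirms it, because instruments differ. Otherwise, retain the pooled name or add a subset label.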